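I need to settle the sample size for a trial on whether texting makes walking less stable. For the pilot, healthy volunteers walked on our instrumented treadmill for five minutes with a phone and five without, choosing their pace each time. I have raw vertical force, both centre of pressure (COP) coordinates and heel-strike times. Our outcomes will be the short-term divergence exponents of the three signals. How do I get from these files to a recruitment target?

Estimate the pilot exponents between 10% and 90% of each divergence curve's height, and base the power calculation on those slopes.

The usual one-step or one-stride fit would have you powering for a different portion of each curve. Vertical force finishes its fast climb in roughly 0.5–0.75 stride, mediolateral COP takes 1.5–2 strides, and anteroposterior COP takes longer again, despite repeating every step. Period is therefore no guide. A one-stride fit dilutes the force slope with plateau while missing the later rise in COP, which can alter both your effect and its variance.

1. Keep 150 unfiltered strides from every trial, spline-resampled to 200 points per stride.
2. Embed each signal using its own first mutual information minimum as the delay. Confirm the dimension, usually five, with false nearest neighbours.
3. Match every point to its nearest neighbour in another cycle. Average the natural logs of their distances t strides later to obtain y(t), continuing until it flattens.
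4. Set R = max(y) − y(0). Regress y on t between the first crossings of y(0) + 0.1R and y(0) + 0.9R. The slope is the exponent per stride.
5. Draw each line over its curve, then vary the thresholds and curve length slightly. The rule is unsuitable if a long, slow climb supplies most of the height.
6. Test speed as a covariate, since slowing down to text could conceal an effect.
7. For a paired design with 80% power at two-sided 5% significance, start from n ≈ 7.85(s/d)², where s is the standard deviation of within-person differences and d is the smallest difference worth detecting. Refine this with a t-based calculation, allowing for multiple outcomes and dropout.

Those durations are only visual estimates, so verify them in your pilot plots. Fitting by height has no proven reliability advantage, and you should retain conventional fits for comparison with published exponents.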